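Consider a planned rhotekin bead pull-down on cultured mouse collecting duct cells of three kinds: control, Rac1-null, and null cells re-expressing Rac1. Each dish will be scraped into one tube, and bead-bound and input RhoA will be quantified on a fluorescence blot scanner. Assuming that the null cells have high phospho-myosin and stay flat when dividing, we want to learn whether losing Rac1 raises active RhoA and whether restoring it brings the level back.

Begin with what makes a band. Scraping pools every cell, so the ratio of bound to input RhoA is proportional to

R = Σ wᵢaᵢ,

where wᵢ is the share of total RhoA contributed by cells in phase i, and aᵢ is the active fraction in that phase. Beads pool cells just as a G-LISA does.

One value of R cannot reveal the separate terms. As pure arithmetic, a 50% rise in a phase supplying a tenth of the active RhoA lifts the total by only 5%. To compare lines at a given stage, we must push that stage's weight toward one in all of them.

Doing so changes the answer in Rac1-null collecting duct cultures. Their RhoA activity looks normal when asynchronous or held at G1/S, but exceeds control after RO-3306 arrest in G2. The equation does not prove that dilution is responsible, because the drug might alter a as well as w by leaving mutants nearer prophase, when RhoA normally activates.

The procedure follows.

1. Enrich all three lines in G2 with 2 µM RO-3306 for 20 hours.
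2. Prepare G1/S dishes using 2 mM thymidine for 18 hours, fresh medium for 9, and thymidine for another 18. Keep asynchronous dishes too.
3. Lyse the G2 dishes as the block ends. Released nulls enter mitosis within about 15 minutes and controls take up to an hour, so waiting makes the weights unequal.
4. Verify the weights in matched wells. DNA content and cyclin B1 should show equal enrichment, and phospho-histone H3 should be no higher in the nulls.
5. Pull down from equal amounts of protein and calculate bound over input.
6. Divide the null and re-expressing values by the control value from the same condition.

Score rescue by whether re-expression returns the ratio toward one under G2 arrest, and report it for that condition.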